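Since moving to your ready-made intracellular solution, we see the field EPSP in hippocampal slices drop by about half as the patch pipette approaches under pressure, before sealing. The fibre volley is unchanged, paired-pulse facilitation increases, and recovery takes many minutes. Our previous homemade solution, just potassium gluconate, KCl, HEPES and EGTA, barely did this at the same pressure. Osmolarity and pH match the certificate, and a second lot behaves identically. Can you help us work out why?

The most likely cause is ATP, which most complete intracellular solutions contain and your homemade one lacked. Please check the formulation on your label, where 2 to 4 mM would be typical. ATP expelled during the approach is rapidly converted by enzymes in the slice to adenosine, which activates presynaptic A1 receptors and reduces glutamate release. Micromolar concentrations are enough, so even a small leak matters.

That fits your observations, since increased facilitation indicates lower release probability and the unchanged fibre volley shows that the axons still fire. Potassium, pressure and mechanical disturbance are unlikely explanations because your old solution shared them. Identical behaviour from two lots also points to the formulation rather than a faulty batch.

The quickest test is to repeat the approach after 15 to 20 minutes in 100 to 200 nM DPCPX, an A1 antagonist, which should largely prevent the drop. Let the baseline settle first, as it will probably rise. You can also add the same amount of ATP to your homemade solution, readjust the pH, and see whether that reproduces the effect.

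For routine recordings, fill the tip with your nucleotide-free solution and backfill with ours immediately before use, since the two gradually mix. Keep pressure to about 20 to 30 mbar within the slice, approach promptly, and position the pipette so that the bath flow carries leakage away from the synapses under study. Wait for the field EPSP to recover before taking a baseline, because recovery can otherwise look like potentiation. For LTP experiments, where waiting in whole-cell mode risks washout, wait while cell-attached or use perforated patch.

Your homemade solution remains an option for short recordings, although rundown is more likely. Continuous DPCPX also works if adenosine signalling is irrelevant to your question, but it increases excitability. If DPCPX does not prevent the drop, send us the lot numbers and traces, and try adding the other extra ingredients to your homemade solution one at a time.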